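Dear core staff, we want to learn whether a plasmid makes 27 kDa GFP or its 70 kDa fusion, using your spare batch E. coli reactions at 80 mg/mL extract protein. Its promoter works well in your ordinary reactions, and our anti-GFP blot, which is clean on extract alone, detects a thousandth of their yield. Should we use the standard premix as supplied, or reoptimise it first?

Cross-reacting host proteins won't mislead you, given that clean blot. You would, though, be pairing a concentrated mixture with a recipe tuned for a dilute one, which can leave ingredients well off their optima. Here the best nucleoside triphosphate (NTP) level rises with extract, so the standard premix may give only a fifth of the normal yield.

That loss matters when the amount is the answer, but you are reading a band's position, and a fifth is still about 200 times your detection limit. Doubling or tripling the NTPs would probably darken the band without moving it. Use the premix as supplied, blot beside a size ladder, and read off which protein you have.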